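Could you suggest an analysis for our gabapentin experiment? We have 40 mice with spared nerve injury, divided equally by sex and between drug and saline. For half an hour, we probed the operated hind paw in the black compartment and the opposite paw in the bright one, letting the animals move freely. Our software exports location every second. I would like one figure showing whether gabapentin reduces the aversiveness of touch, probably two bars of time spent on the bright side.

Before combining anything, find out whether saline mice of each sex learned to leave the black compartment. Males can learn while females under identical conditions do not, and session totals can hide the difference. Your two bars could then understate the effect by about half.

1. Divide each session into six five-minute bins, and plot every mouse's percent time in light.
2. Subtract the first bin from the last to get its shift.
3. For saline males and saline females separately, examine the mean shift, its confidence interval and how many animals rise. Look for overall dark preference with a progressive move toward light.
4. In a sex that passes, compare gabapentin and saline shifts directly, with a confidence interval. In a sex that fails, show the trajectories and label the drug effect inconclusive.
5. Combine the sexes only if both pass and behave alike.

Also inspect crossings for sedation and measure withdrawal thresholds, which can reveal relief even when avoidance fails. Evidence for this sex difference is limited, so your females may well pass.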